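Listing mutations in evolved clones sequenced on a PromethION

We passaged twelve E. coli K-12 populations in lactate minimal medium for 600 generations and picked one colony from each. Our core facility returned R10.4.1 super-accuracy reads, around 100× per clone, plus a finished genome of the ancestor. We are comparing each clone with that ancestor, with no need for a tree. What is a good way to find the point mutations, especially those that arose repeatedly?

Best answer: Align to the ancestor, and use PACU alongside Clair3. The usual choice, Clair3 with `--haploid_precise`, can decide that a perfectly good mutation is heterozygous and leave it out. Should that happen in every clone with a recurrent change, your most interesting result vanishes, and no amount of revisiting Clair3's positions will find it.

Give each program its own quality threshold and try 0.8 as the minimum allele fraction. Make one list of everything either finds. Tally bases at those positions in every clone, calling an allele only when forward and reverse reads show the same clear majority. Anything else is N.

Where the programs differ, look at Clair3 without haploid mode. Trust a heterozygous record only if PACU and your tally agree with it, since most such records are noise. Don't mask repeats automatically, either. Long reads can reveal mutations there, provided placement is unambiguous and coverage is normal.

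The evidence for these losses comes from one Clair3 version, so test a couple of clones with Illumina. Consult polished assemblies for nearly indistinguishable clones, as neither route always wins. Don't apply this to whole-population samples.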